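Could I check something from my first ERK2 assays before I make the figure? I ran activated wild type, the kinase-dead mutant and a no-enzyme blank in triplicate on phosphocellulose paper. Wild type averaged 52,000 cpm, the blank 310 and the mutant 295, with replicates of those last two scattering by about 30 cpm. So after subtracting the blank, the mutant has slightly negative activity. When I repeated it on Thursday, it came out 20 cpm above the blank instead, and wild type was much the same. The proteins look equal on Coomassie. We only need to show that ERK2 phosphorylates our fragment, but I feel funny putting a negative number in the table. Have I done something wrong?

No, you've done nothing wrong. With replicates scattering by about 30 cpm, 15 below the blank one day and 20 above it the next are both zero within error. An inactive enzyme should come out slightly negative about half the time. Your wild type is nearly 170 times background, the proteins are matched and the result repeats, so go ahead with the figure.

1. Plot the raw cpm for all three conditions, showing individual points and marking the two experiments with different symbols. With the blank displayed, you needn't subtract anything.
2. If the table needs corrected values, report −15 and +20 cpm with their errors. Don't round the negative one to zero, because that biases the average upwards.
3. Describe the mutant as having "no detectable activity above background", and state that you did two independent experiments, each in triplicate.

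If you haven't already run wild type without the fragment, include that next time, since the paper can also retain autophosphorylated ERK2. It is very unlikely to account for counts like yours, but it shows that the signal depends on your substrate. Alternatively, if the fragment resolves from ERK2 on a gel, an autoradiograph shows directly where the label went and makes a nice companion panel.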